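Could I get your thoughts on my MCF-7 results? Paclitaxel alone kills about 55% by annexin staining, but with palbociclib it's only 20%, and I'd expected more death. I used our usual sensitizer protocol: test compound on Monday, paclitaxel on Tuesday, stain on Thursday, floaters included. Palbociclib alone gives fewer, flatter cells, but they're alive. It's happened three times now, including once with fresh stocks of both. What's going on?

Palbociclib is almost certainly protecting the cells. MCF-7 cells have functional Rb, so a day of CDK4/6 inhibition arrests most of them in G1, while paclitaxel mainly kills cells that enter mitosis. The fewer, flatter, living cells fit that arrest, and this antagonism is well recognized when palbociclib comes first.

I'd reverse the order and compare schedules in one experiment:

1. Give paclitaxel on Monday, replace it with palbociclib on Tuesday, and stain on Thursday. Spin down Tuesday's medium and washes and return the cells to their wells, since mitotic cells detach easily.
2. Run your original order and simultaneous addition alongside it. Give each schedule its own vehicle and single-drug controls, keeping paclitaxel exposure and time from paclitaxel to staining matched within each comparison.
3. Keep your current doses initially. If you titrate later, 100 to 500 nM palbociclib is a sensible range, with enough paclitaxel to kill about 30%, leaving room to see an increase.
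4. Check spare wells by EdU or DNA staining when paclitaxel goes in, then by phospho-histone H3 about 16 to 24 hours later. Pretreated cells should show little S phase and far less mitotic arrest.

The quickest check is to look under phase contrast the morning after adding paclitaxel. You should see many rounded cells with paclitaxel alone and mostly flat ones after palbociclib.

If palbociclib has to come first, wash it out and try adding paclitaxel 12 to 24 hours later, as the cells resume cycling.

Reversing the order may remove the protection without pushing death above paclitaxel alone, because palbociclib mostly stops survivors from regrowing. Count viable cells too, and replate after washout for a 10 to 14 day colony assay. That is especially useful in MCF-7 cells, which lack caspase-3 and can die more slowly than a single annexin measurement captures.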